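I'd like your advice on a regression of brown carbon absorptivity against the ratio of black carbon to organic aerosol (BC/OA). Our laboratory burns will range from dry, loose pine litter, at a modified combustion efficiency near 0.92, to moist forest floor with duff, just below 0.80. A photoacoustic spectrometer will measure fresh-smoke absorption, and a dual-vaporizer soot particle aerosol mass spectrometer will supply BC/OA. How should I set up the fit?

Your duff burns anchor the low end of the BC/OA axis, exactly where summing all carbon clusters overshoots thermal-optical values. About nine-tenths of their apparent BC signal will be C₅⁺ and heavier ions, probably from organics charring in the laser. Those points would shift to the right and distort your curve.

Calculate every ratio from C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48), which also works for your flaming burns. Collect parallel filters, analyze them by NIOSH-870 with an adsorbed-vapor correction, and compare both sums with elemental carbon/(1.8 × organic carbon).

Is the shorter sum certain to work? No. It restores agreement in fresh smoke like yours, but whether that carries over to other instruments, laser settings or intermediate combustion efficiencies is an open question. Even filters barely distinguish one smoldering burn from another, because the ratios approach zero.

Treat the smoldering points as a low-ratio group. Fit with C₁⁺–C₄⁺ if it alone matches the filters, with your usual sum if that already matches, and with the filter ratios if both fail.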